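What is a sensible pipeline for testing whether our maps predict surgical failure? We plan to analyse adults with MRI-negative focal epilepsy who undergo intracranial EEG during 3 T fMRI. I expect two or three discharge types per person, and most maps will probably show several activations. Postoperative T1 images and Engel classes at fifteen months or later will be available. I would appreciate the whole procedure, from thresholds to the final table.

The most important choice is how you handle maps whose strongest cluster is spared. That predicts poor outcome when no significant cluster is resected, but outcomes are often good when a weaker one is removed. Combine the two and roughly four in ten failure predictions will be wrong.

1. Make one map per discharge type, keeping positive responses at z > 3.1 and cluster P < 0.01.
2. Call the peaks of the two strongest clusters z1 and z2. Medium confidence means 0.0813·z1 + 0.6135·(z1 − z2) > 1, and high confidence means 0.025·z1 + 0.080·(z1 − z2) > 0.302. Keep those reaching at least medium. You will lose about half, but unscreened maps are unreliable predictors of failure.
3. Coregister the cavity and sort the maps. Fully concordant maps have the strongest peak inside. Partially concordant maps have it outside but within 2 cm, with its cluster overlapping the cavity. Partially discordant maps have the strongest cluster spared and another resected. Fully discordant maps have none resected.
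4. Cross the two full categories with Engel I–II versus III–IV and apply Fisher's exact test. Around 40% of retained maps will be partial and stay out. State that you are counting maps, since patients can contribute several.
5. Check the split in your own cases, because it is not the same in every lab and the support is retrospective. Tabulate full and partial discordance with each patient counted once, noting resection size. Pooling is worth considering only if both consistently do badly. Withhold failure predictions if fully discordant patients are too few or often do well.
6. For puzzling cases, it is worth trying other thresholds and searching the patient's other confident maps for an unresected focus. Note whether resected weaker clusters adjoin electrodes. Signal loss might have weakened them, though proximity cannot prove that.

In your final table, expect good outcomes for only about half of fully concordant maps. Present full discordance as a warning, and give each partial category its own row marked indeterminate.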